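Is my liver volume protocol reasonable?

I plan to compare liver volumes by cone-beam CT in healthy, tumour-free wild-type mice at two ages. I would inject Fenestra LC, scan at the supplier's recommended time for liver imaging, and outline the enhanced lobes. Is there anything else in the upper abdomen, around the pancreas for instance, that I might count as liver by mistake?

Your protocol is fine. Extra care is needed in mice bearing spontaneous pancreatic tumours, because those tumours accumulate Fenestra LC. They are indistinct an hour after injection but patchily bright a day later, so enhanced tissue near the liver can be tumour. Your animals are tumour-free, which means there is no such mass to take up the agent. The spleen will brighten too, so exclude it by its shape and position. Use Fenestra LC as an ordinary liver agent, keep the supplier's timing, and outline the lobes as planned.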